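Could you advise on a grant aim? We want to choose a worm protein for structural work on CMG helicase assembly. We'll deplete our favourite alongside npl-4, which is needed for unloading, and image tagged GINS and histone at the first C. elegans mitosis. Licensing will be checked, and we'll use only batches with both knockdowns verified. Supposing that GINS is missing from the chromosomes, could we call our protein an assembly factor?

Most reviewers would ask whether double RNAi weakens the unloading block, but verifying both knockdowns covers that. My concern is that you would infer an early event from its late remains. An intervening process can erase the evidence. After a local lesion in rat orbitofrontal cortex, for example, serotonin plunges and then recovers over months, probably through axon regrowth, so a successful lesion eventually resembles none.

Successful assembly can likewise leave little trace by mitosis. Without the activator SLD-2, GINS is recruited but later largely gone, possibly because inactive CMG is less stable. You could spend the grant on an activator.

So no, mitotic loss wouldn't establish an assembly defect. Omit npl-4 RNAi and film the female pronucleus from the end of meiosis II, when either defect prolongs chromosome condensation. Include untreated, cdc-45 RNAi and mcm-10 deletion embryos as normal, assembly-defective and activation-delayed references. If decondensation is late and the chromosomes lack GINS, despite normal licensing and nuclear GINS, infer failed assembly. If GINS persists there, suspect failed activation and confirm that CDC-45 is present too.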